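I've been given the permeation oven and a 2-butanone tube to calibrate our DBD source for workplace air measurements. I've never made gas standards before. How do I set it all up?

The oven holds the tube at a fixed temperature so that it releases butanone at a constant rate, and you set the concentration by diluting that vapour. Start with the tube's certificate, which gives the rate in ng/min and the temperature to use. Match that temperature closely, because one degree changes the output by roughly 10%.

Run clean air through a mass flow controller and over the tube at about 100 mL/min, or whatever the oven manual specifies. Add a separately controlled dilution flow downstream, then feed the source through a tee with its spare arm vented to extraction. Supply at least 20% more gas than the source draws, and confirm outflow at the vent, or you will pull in room air. Use short PFA or stainless steel lines, leak check them, and verify the flows with a calibrated meter.

Humidify the dilution air to resemble the workplace by bubbling part of it through pure water before it meets the butanone. In very dry cylinder air, an active-capillary DBD can protonate small ketones so energetically that they fragment and m/z 73 nearly vanishes, so a dry calibration won't apply to room air. Allow about ten minutes to equilibrate, and look for water clusters at m/z 37 and 55 in the blank.

Let the tube settle under flow for at least a day, until the signal is steady. The concentration in ppm is the rate in ng/min divided by 2.95 times the total flow in mL/min, referenced to 25 °C and one atmosphere. For example, 1,000 ng/min into 1,000 mL/min gives 0.34 ppm. Do this sum first, since exposure limits are typically 200 ppm and most tubes deliver far less. For measurements near the limit, dilute your samples by a known factor into the calibrated range, and check with a certified cylinder, both at matching humidity.

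Record a blank with the oven bypassed, then five levels, changing the dilution flow while keeping the humidified share of the total constant, and averaging m/z 73 at each plateau. Repeat one level at the end to check drift. Curvature and a growing dimer at m/z 145 suggest you need more dilution.

Never leave the tube heated without flow. If it is uncertified, weigh it weekly at constant oven temperature and take the rate from the slope of mass against time.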